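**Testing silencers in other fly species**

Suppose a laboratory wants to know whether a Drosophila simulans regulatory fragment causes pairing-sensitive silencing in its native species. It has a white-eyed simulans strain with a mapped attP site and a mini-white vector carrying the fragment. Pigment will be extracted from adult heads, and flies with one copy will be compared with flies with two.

The comparison requires knowing what a second copy does without the fragment. In D. melanogaster, a split mini-white at several intergenic sites produces several times to roughly ten times as much eye pigment in homozygotes as in heterozygotes. That range cannot be assumed for another species or vector, but neither should a doubling be assumed at an unmeasured site. Too low a baseline hides repression.

Integrate the empty vector at the same simulans site. Prepare replicate head extracts from both genotypes of both lines, matched for age and sex, and subtract background. Calculate heterozygous over homozygous pigment for each line, then divide the fragment's ratio by the empty vector's.

A quotient near 1 indicates little or no pairing-sensitive silencing. If the control rose fivefold and the test line twofold, the quotient would be 2.5. This is read as silencing, although it falls short of proof that pairing is responsible. Should the control simply double, the calculation agrees with the traditional one. In either case, score against the measured control and publish all four pigment values.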